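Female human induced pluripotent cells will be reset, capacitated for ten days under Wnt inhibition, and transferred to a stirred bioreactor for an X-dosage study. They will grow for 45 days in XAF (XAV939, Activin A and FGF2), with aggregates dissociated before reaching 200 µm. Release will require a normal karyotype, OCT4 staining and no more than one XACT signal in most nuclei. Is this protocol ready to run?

Starved aggregate cores are the first concern with stirred cultures, but your size limit addresses them.

What the draft leaves unsecured is the survival of an induced state. It extends part of the induction treatment and relies on one indirect marker at the end. A treatment can accompany a transition without stabilising its product, and a marker can lag behind that transition.

In adherent cultures, the restored inactive X erodes faster in XAF than in E8, despite the continued Wnt inhibition. By about fifty days XIST is absent in XAF and still expressed in E8. This is an unexplained result from one line, so suspension culture needs its own check, but you risk overestimating normal female X dosage. Meanwhile, XACT can stay on a newly inactivated X, so your release rule could reject good cells. The karyotype cannot reveal erosion.

Please make these changes before running it.

1. Bank cells after capacitation, and keep baseline RNA and fixed samples.
2. Make E8 the intended expansion medium. Pilot it against XAF in small stirred vessels from one batch, alongside an E8 plate on Geltrex in 5% oxygen.
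3. Compare XIST with baseline by qPCR every few passages.
4. At baseline, three weeks and harvest, combine H3K27me3 staining with XIST and XACT RNA-FISH. Call a cell eroded when biallelic XACT accompanies loss of both the XIST cloud and the H3K27me3 domain.
5. Scale up in E8 if the pilot supports it, and harvest as soon as the yield is sufficient.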